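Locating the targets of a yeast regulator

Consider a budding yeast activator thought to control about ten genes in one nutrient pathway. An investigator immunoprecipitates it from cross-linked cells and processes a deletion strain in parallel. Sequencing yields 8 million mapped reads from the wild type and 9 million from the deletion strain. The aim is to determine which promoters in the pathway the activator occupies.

For a factor with few sites, compare library depths first. A ChIP about ten or more times deeper than its control can lose real peaks in MACS2 despite internal scaling. Such data call for several random subsets near the control's depth, with completeness tested by relaxed calls and irreproducible discovery rate analysis. Here the depths are nearly equal, so discarding reads offers no benefit. Call the whole wild-type library against the deletion strain at q = 0.05, using the yeast genome size, and confirm the sites in an independent culture.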